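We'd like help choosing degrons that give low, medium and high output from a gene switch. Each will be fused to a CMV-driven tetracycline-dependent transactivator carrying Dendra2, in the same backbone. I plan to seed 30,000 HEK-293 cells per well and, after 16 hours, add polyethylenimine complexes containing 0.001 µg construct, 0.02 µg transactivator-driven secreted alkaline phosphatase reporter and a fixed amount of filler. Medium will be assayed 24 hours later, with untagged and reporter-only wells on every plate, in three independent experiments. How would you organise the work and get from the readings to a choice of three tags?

Faster degradation leaves less transactivator to drive the reporter, so secreted phosphatase ranks the tags by the property you want, which is switch output. Using only 1 ng of construct helps keep the reporter promoter below saturation, where tags can be told apart.

Unequal DNA delivery would mislead you if particular constructs consistently entered cells several times better than others. Here they share a backbone, differ only by a small insert and make up a tiny fraction of complexes formed mostly from identical reporter and filler DNA. The tag sequence has little opportunity to affect uptake. The remaining variation between wells and mixes, roughly tens of percent, averages down with replication and is small beside the severalfold gaps you will select.

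Dilute the constructs to the same working concentration so that you can pipette comfortable volumes. Divide one reporter and filler master mix among them, add polyethylenimine with consistent timing, and transfect triplicate wells, varying their positions between experiments. Keep every well in the switch's on state, which means no doxycycline for tTA or a fixed inducing dose for rtTA. At 24 hours, heat the medium to inactivate endogenous phosphatases and measure reaction rates within the assay's linear range.

On each plate, subtract the reporter-only rate and divide by the similarly corrected untagged rate. Average the triplicates to give one value per tag per experiment, then plot the three values and their geometric mean on a log scale.

For high output, choose a tag close to the untagged level. For low output, choose one with weak activity that stays clearly above background, perhaps 5 to 10% of untagged. For medium output, take one near their geometric midpoint, roughly 20 to 30%. Where several qualify, pick the three that vary least and keep their order, without overlap, in all three experiments.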